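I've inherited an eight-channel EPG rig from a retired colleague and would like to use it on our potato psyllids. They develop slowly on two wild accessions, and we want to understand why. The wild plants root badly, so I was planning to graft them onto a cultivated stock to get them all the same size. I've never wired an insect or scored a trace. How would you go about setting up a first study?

I'd compare both accessions with one susceptible cultivar, after a few weeks of practice. EPG will show whether the psyllids struggle to reach or feed from phloem.

1. Test each channel inside a Faraday cage by touching its probe to moist soil containing the plant electrode. Expect a clear jump.
2. Graft the cultivar onto the same stock too, and allow three to four weeks. Confirm that development is still slow on grafted wild plants, since resistance can depend on roots. Otherwise, use tuber-grown or tissue-culture plants.
3. Practise on adults. Chill them briefly, attach about 2 cm of fine gold wire to the pronotum with water-based silver glue, and rest them for an hour. Move to late nymphs once proficient, since development is your question.
4. Record for eight hours, aiming for 20 usable traces per genotype, with fresh insects and plants, randomised channels, and consistent insect age and Liberibacter status.
5. Score blind against published potato psyllid waveforms, concentrating on time to first phloem salivation (E1) and duration of ingestion (E2). Have an experienced scorer check your first few.

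Delayed probing suggests surface defences, so look for glandular hairs. Salivation with little ingestion suggests phloem resistance, while normal feeding points towards poor nutrition or toxins. Any of these can slow development, and grafting might change which one operates, so confirm your main feeding result on some ungrafted plants.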